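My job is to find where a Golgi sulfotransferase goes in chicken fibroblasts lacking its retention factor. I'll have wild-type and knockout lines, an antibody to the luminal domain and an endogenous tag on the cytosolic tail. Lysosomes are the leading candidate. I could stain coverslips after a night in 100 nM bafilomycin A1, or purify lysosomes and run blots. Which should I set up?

The coverslips are quicker, but I'd be inferring a normal route from cells in which I had shut down widely used machinery. Whatever else depends on it will shape the result too. I remember this from amyloid work: an inhibitor of cluster formation on fibrils also disarms clusters made elsewhere, so their origin gets misassigned.

What else does my drug touch? Its target pump acidifies endosomes and the Golgi, so it could interrupt delivery along with digestion. Prolonged treatment can in fact leave a rescued enzyme sitting in the Golgi, probably because exit fails. I don't know that chicken cells behave this way, but if they do, I'd cross off lysosomes for the wrong reason.

I'll purify, then, with no bafilomycin. That means 24 hours of dextran-coated magnetite, a 24-hour chase, detergent-free homogenization and a magnetic column, followed by checks for Golgi and ER carryover. I'll blot for the tail tag and keep the small bands, because the luminal epitope I would have stained may be digested. Even the blot could be faint if destruction is fast. So I'll split each line, give half E64d, leupeptin and pepstatin A for the final 24 hours, and see whether that uncovers extra enzyme in the knockout's lysosomes.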